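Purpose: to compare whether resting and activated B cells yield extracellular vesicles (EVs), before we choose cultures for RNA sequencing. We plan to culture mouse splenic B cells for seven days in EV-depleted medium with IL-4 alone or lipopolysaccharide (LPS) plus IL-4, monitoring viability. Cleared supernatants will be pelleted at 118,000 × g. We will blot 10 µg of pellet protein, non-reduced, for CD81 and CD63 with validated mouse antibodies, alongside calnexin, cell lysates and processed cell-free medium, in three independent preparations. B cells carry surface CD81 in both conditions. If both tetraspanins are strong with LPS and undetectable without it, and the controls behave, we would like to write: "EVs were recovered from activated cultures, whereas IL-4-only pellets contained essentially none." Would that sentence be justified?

The controls address the usual objections. Validated antibodies and non-reducing conditions make technical failure unlikely, processed medium tests for serum-derived signal, and calnexin tests for cellular contamination. Strong CD81 and CD63 with those controls behaving would reasonably support EV recovery from activated cultures.

The negative half of the sentence depends on what the 10 µg contains. If the medium has 10% serum, 10 mL holds roughly 40 mg of protein, so carrying over just 0.025% would fill a lane. EV depletion does not remove most of that protein. The pellet could therefore be mainly background, and the medium control would still be tetraspanin-negative.

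The cultures will also differ greatly. LPS drives growth and repeated division, whereas IL-4 alone mainly supports survival, with substantial losses likely over seven days. Three or four divisions against a static or shrinking population could give a tenfold or greater difference in producing cells. Monitoring viability does not correct for this. If background dominates both pellets, identical release per cell could give a strong band in one lane and, with the blot's limited range, nothing visible in the other. If the IL-4 pellet contains extra protein from dying cells, equal loading dilutes its vesicles further.

Even matched cell numbers would leave a second problem, because the blot measures two cargo proteins. Surface CD81 shows that the protein is available in both conditions, but not that it is sorted into vesicles equally. Activation could change the amount per vesicle, and resting cells could release vesicles poor in both markers. Calnexin would not reliably reveal those, and three preparations would simply reproduce the same blind spot. This matters for sequencing, since such vesicles could still carry RNA.

The sentence would therefore not be justified. I would write: "CD81- and CD63-positive EV material was recovered from activated cultures, whereas neither marker was detected in 10 µg of IL-4-only pellet protein." Before excluding the resting cultures from sequencing, count membrane-bounded vesicles by electron microscopy in known fractions of both pellets and the processed medium, since light-scattering counts would also include protein and LPS aggregates. Express that yield per culture and per viable cell, and choose the cultures on that basis.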